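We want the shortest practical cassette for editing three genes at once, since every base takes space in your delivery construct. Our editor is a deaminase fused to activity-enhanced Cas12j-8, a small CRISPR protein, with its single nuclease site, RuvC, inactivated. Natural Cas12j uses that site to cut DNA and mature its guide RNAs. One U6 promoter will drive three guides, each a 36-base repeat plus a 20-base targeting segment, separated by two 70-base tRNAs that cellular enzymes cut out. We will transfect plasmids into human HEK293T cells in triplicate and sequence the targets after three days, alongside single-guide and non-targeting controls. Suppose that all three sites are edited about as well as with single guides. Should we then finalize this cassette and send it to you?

Three guides of 56 bases come to 168 bases, and the two tRNAs bring that to 308. The tRNAs therefore occupy about 45% of the array. Would good editing show that they earn that space? The argument for them is that inactivating RuvC removes the protein's own means of maturing guides. But losing that activity does not necessarily mean losing guide function. The protein might bind a repeat within a longer transcript and use the adjoining targeting segment, or cellular nucleases might trim exposed RNA while bound protein protects each guide. Either route could give three edited sites with the tRNAs contributing nothing. Neither the single-guide nor the non-targeting controls can tell me whether that is happening.

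Could the editing itself be misleading? Sequencing errors and guide-independent deamination should also appear with the non-targeting guide, so that is covered.

Might plentiful plasmid conceal a weaker cassette? Excess guide could flatten modest differences, but matching single guides at all three sites would still establish that every position supplies usable guide. It would also argue against serious early termination or damaging tRNA remnants. I would accept that the cassette works under these conditions.

So is it the shortest practical one? That remains untested. A plain array could well fail, particularly at its internal guide, and I cannot confidently predict the outcome from the natural enzyme's mechanism. Yet finding out takes only one more plasmid in the same three-day experiment, against a possible saving of 140 bases in a construct where every base counts.

I would not finalize on that result alone, and I am quite sure the comparison is worth making, because the risk is sending a working cassette with unnecessary sequence. Add an array without tRNAs, keeping the same promoter, guide order and inactive-RuvC editor, and test it alongside the others. If it edits all three sites comparably, send the 168-base array. If any site clearly suffers, send the version with tRNAs.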